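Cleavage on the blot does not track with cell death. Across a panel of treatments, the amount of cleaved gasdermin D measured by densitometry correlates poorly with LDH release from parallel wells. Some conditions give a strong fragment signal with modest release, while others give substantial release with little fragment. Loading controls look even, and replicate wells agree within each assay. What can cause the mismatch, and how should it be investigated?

The likeliest cause is that the blot measures fragment remaining in the cells, whereas LDH measures cumulative rupture. I would investigate in this order:

1. Lysed cells lose fragment into the medium, giving high LDH with a weak band. Equal protein loading hides this. Blot lysate combined with precipitated supernatant, including floating cells, and load equal well fractions.
2. Cleavage can precede rupture or occur without it, because pores can be repaired and LDH release largely requires NINJ1. Run a time course with PI uptake. PI entry without LDH release suggests pores without rupture.
3. Some treatments may kill independently of GSDMD. If release persists in knockout cells, check caspase-3, GSDME and phospho-MLKL.
4. The fragment may not be the pore-forming one. Caspase-3 generates a roughly 43 kDa product, so confirm the active 31 kDa form with a cleavage-specific antibody. If it is present without PI uptake, check oligomerization on a nonreducing gel. In mycobacteria-infected THP-1 cells, the signal near 30 kDa can hide two bands, so if that is your system, resolve them on a 12% gel and quantify only the one aligned with an LPS/nigericin control.
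5. Treatments may interfere with the LDH assay or change cell number. Add each to a known lysate, and give each condition its own maximum-lysis control.

Start with two discordant conditions of each kind and an LPS/nigericin control, measuring PI, LDH and total fragment from the same wells at about 1, 3 and 6 hours. If the mismatch survives, it is probably biological, so report cleavage and lysis separately.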